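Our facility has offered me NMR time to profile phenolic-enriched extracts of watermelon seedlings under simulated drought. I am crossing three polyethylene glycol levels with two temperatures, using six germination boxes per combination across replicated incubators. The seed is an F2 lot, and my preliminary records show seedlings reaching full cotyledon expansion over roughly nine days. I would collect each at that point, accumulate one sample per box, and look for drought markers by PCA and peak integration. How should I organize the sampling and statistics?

A spectrum from accumulated seedlings arises as a mass-weighted blend of those ready early and those ready late. For any compound, C = (1 − w)E + wL, where E and L are the two groups' concentrations and w is the late group's proportion of dry mass.

Those groups can differ in phenolics more than a mild stress changes them, despite their matching appearance. A response confined to one gets diluted. Moreover, drought and temperature can both change w, producing a convincing marker that merely reflects delay. Acquire separate spectra for the two cohorts.

1. Time the development of about 200 seeds, and check how your treatments shift it. Define early and late windows for each condition before the main run.
2. Ask the facility how much tissue it needs, as NMR may require more than the usual 0.1 g dry. Sow so that each box's smaller cohort meets that amount.
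3. Collect daily at full cotyledon expansion into the appropriate window. Note how many seedlings overgrow, and discard them.
4. Keep every box's cohorts apart while you count, weigh, freeze, lyophilize and extract. Use identical organs, and log root and shoot lengths.
5. Color the PCA scores by cohort. For each quantified compound and class, fit drought, temperature, cohort and their interactions, with random effects for incubator and box. Samples sharing a box are paired.
6. Identify markers from comparisons within cohorts, and give w for every condition. For whole-box figures, compute C with both the observed w and the control's w. The gap shows the contribution of the altered blend.

This advice rests on sparse evidence from melon under salt, so test it on a few boxes first. If the cohorts have similar profiles and responses, you can combine them. If they differ, you cannot tell from this design whether germination speed, exposure length or genotype is responsible.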